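A hasty reader of a brain slice map might decide that the thalamus directly drives almost no auditory cortex cells. But if the current was kept low to avoid network bursts, probably started by a few excitable neurons, many direct targets never reached firing threshold. A setting dictated by the most responsive cells hides the others.

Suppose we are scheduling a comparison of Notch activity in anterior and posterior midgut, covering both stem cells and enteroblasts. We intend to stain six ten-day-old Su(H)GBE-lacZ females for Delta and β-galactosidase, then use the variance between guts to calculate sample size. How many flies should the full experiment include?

The calculation assumes that a test suited to one population registers both. Below threshold, scatter is mostly noise, and replication cannot recover the response. Enteroblasts, like the excitable neurons, have determined the choice of test, while stem cells go unrecorded. Their pilot variance would be misleading, and a regional difference could be lost. Here the fix lies in detection, with stimulation left alone.

1. Run the pilot with E(spl)mβ-lacZ. It detects the low stem cell activity that Su(H)GBE-lacZ misses, as well as the much stronger enteroblast signal.
2. Subtract the median of matching reporter-free cells in each region.
3. Allow up to a week for adult Notch RNAi, and confirm that it removes the stem cell signal.
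4. Only then calculate fly numbers, separately for each cell type.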